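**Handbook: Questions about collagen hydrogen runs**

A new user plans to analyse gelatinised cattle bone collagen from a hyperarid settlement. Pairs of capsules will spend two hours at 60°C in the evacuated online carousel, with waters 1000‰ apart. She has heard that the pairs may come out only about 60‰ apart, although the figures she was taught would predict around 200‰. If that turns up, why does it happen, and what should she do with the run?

Such a gap means that about 6% of the hydrogen exchanged, which is normal for this material and treatment. Why it falls below the traditional 17–25% is unsettled. Moisture taken up again may have inflated older, mostly offline estimates, or a brief, mild treatment may leave some sites unexchanged.

1. Inspect the keratin, caffeine and sealed water standards. Judge the run by them, because a small gap alone is no sign of failure.
2. Calculate f as the capsule gap divided by α times the water gap, stating the fractionation factor α. Other labs' values are mixed, so yours must come from this instrument.
3. Run replicates of two or three extracts with both standard and longer equilibration, keeping final drying unchanged so that only exposure differs. If f and corrected δ²H hold steady, retain two hours. If f grows, first try prolonging treatment of samples and standards until it stabilises.
4. Report (δtotal − f × δex) / (1 − f), where δex = α(δwater + 1000) − 1000. Use each extract's measured f, because the correction must match what actually exchanged.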